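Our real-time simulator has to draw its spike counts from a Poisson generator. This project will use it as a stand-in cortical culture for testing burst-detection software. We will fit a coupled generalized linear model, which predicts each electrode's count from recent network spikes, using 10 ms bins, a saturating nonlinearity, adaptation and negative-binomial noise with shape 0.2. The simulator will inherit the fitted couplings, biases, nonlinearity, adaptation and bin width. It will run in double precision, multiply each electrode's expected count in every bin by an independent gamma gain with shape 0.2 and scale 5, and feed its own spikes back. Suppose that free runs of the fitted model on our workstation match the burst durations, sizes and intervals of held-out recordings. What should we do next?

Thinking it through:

The fitted model uses negative-binomial noise, while the simulator must draw Poisson counts, so my first concern is lost variability. With shape 0.2, a bin with expected count m has variance m plus five times m squared. A plain Poisson draw has variance m, and losing those occasional large counts could change how often bursts ignite.

However, the simulator also applies a gamma gain. Its mean is 0.2 times 5, or one, so the expected count is preserved. Its variance is 0.2 times 25, or five, giving a count variance of m plus five times m squared. The agreement goes beyond two moments, because a Poisson count with a gamma-distributed mean is exactly negative binomial, here with shape 0.2. The gain multiplies the expected count, after the saturating nonlinearity, so saturation does not trim its tail. Independent gains for every electrode and bin also match the model's conditional independence.

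Could feedback still make the simulation run away or fall silent? A model fitted to predict one step from recorded history can behave badly when driven by its own output. But the workstation free runs test precisely that, and we are supposing they match held-out burst durations, sizes and intervals. With identical couplings, biases, nonlinearity, adaptation and bin width, the simulator has the same distribution of next counts for any history. Step by step, it therefore has the same distribution of whole trajectories.

Numerically, a gamma shape this small produces many gains close to zero. Double precision handles those comfortably, and they simply yield the empty bins that the fitted distribution calls for.

I see no mismatch that would justify refitting or redesign. The next step is to implement the real-time simulator as specified and start testing the burst-detection software, with good reason to expect the same burst statistics as on the workstation.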